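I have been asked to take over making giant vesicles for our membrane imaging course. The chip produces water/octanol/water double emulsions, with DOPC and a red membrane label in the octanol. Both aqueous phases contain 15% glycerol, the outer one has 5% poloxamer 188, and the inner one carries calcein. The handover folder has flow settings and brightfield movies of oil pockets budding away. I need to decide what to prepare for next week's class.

Does anything need changing before I mix the stocks? The surfactant level makes me pause. In glycerol-free solutions, 5% poloxamer can burst vesicles as the octanol pulls away from the membrane. Some labs lose nearly everything that way while others routinely get intact vesicles, and nobody has established why. If I had such solutions and saw bursting, I would try 0.1% w/v outside.

But I have 15% glycerol on both sides of the membrane, and 5% poloxamer is customary in that kind of recipe. The concern does not apply, and cutting the surfactant would mean retuning the chip for no reason. I will keep the inherited solutions and flow settings.

I will still do the ordinary check on my first small batch, since vesicles show poorly in brightfield and the movies cannot tell me the yield. I will image the red label and calcein together and count closed, dye-filled membranes without oil caps. That count will tell me how long to collect for the class.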